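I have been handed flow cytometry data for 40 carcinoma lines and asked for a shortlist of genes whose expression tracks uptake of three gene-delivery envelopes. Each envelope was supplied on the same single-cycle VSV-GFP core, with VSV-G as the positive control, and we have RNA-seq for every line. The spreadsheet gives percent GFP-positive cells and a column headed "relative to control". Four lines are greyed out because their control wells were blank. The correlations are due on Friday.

Before correlating anything, I need a score that means what I think it means. VSV-G signal depends on both its own entry route and the cell's support for the core. Those grey lines might lack only the route, and could be my most informative positives. The ratio column is also unsafe: tenfold poorer VSV-G entry makes a score tenfold higher. My shortlist could end up describing the control.

So this is my order of work.

1. I will get readings for all envelopes on all 40 lines. With only three test envelopes, I also want another broad control with a different receptor.
2. I will set each line's threshold from replicate wells given a matched dose of envelope-free particles.
3. I will restore any grey line in which any envelope repeatedly clears that threshold. This is the decisive step, since even a test envelope proves that the core works there. Its blanks with other validated stocks then suggest entry blocks.
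4. I will reread negatives at about 72 hours. Lines still blank throughout stay out of the correlation as unresolved, because locating their block takes an independent entry assay.
5. I will repeat saturated wells at a tenth of the dose, or lower, and check single-envelope positives with a blocking antibody.
6. I will convert each positive fraction p to m = −ln(1 − p), then to T = (m − m_background)/v, where v is stock volume. At equal cell numbers, my score is log10(T_line/T_reference), using the same stock on one fixed susceptible line. Undetected entry goes in as an upper bound.

Then I can correlate expression with each envelope separately, VSV-G included. The score is an untested convention, and the reasoning rests on a few lines with inferred blocks to replicating VSV. I will therefore ask for knockdowns before calling any gene an entry factor.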